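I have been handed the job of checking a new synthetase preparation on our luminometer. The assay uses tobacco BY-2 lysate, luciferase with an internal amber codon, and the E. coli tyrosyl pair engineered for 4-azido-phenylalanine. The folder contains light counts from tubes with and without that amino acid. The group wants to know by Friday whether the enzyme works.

What would I see if it were dead? I might see exactly the same counts. Tobacco enzymes apparently attach this analogue to the suppressor tRNA, and that would yield luciferase as readily as a fluorescent protein. Removing the amino acid silences both routes, so it cannot separate them.

I need tubes missing just the synthetase, read alongside complete ones. The host explanation rests on sparse fluorescence evidence, which is another reason to check here. I will say the preparation works only if adding it repeatedly raises the light output. A tie leaves the question open.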